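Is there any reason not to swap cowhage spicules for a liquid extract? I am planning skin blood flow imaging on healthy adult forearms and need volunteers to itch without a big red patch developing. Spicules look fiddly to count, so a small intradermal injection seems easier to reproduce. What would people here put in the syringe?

Use β-alanine or BAM8-22 for injections, and leave cowhage on its spicules. Those widen vessels over only about 1 cm², but injecting the extract gives a flare around ten times that size, very likely because it excites mechano-insensitive C-fibres.

Either substitute makes about four fifths of people itch without widespread flare, though mild pain is common. For BAM8-22, 50 µL at 0.04 mg/mL is one dose that works. Run vehicle and histamine controls, and check every trial's images and ratings. Since you want a syringe, go with BAM8-22.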